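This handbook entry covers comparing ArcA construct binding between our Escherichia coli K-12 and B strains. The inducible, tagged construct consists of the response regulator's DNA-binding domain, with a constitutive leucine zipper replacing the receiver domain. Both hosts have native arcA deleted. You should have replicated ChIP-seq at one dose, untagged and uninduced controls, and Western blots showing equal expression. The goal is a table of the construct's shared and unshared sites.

1. Keep the single dose. Two doses and phosphorylation measurements help when unequal receiver phosphorylation could conceal sites in either strain. This construct has no receiver, so matching abundance suffices.
2. Apply identical peak thresholds, because unequal cutoffs create false differences.
3. Compare enrichment at each site, grouping promoters separately, because totals conceal individual changes.
4. Recheck unmatched sites at a relaxed cutoff and inspect their DNA, to distinguish near misses from genetic differences.
5. Reconsider if you switch to full-length ArcA. Evidence for phosphorylation effects is mixed, so check that protein with Phos-tag gels and a kinase mutant.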